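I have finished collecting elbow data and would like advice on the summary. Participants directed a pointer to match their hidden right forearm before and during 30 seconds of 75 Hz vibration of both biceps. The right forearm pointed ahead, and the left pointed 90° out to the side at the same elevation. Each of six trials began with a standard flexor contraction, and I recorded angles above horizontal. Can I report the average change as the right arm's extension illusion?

A hurried correction for the second vibrator would overstate your illusion. Vibrating the other biceps matters when the forearms lie parallel in front of the body, where it removes about 2–3°, probably because the brain compares signals from aligned arms. Your left forearm pointed out to the side, where that influence largely disappears. The ordinary average is appropriate.

For each trial, subtract the judgement made during vibration from the preceding baseline. A positive value means that the elbow felt more extended. Average the six values for each participant, then report the mean of those participant averages. Its 95% confidence interval is the mean ± t × s/√n, where s is the standard deviation of the participant averages, n is the number of people, and t is the critical value for n − 1 degrees of freedom.

As usual, plot baselines against trial order to confirm that people recovered between vibrations. Describe both arms' postures and stimulation in your methods, and report the result without adding anything for the left arm.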